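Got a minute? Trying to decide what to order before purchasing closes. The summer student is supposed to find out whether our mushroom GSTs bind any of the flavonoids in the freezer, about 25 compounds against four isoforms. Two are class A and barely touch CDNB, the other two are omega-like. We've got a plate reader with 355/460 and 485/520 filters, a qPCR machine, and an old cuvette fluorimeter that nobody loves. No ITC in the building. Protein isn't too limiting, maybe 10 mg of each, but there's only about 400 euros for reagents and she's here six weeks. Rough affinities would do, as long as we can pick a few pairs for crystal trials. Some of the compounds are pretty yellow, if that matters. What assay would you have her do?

I'd have her run thermal shifts in the qPCR machine. They need no enzyme activity, so one method covers all four isoforms, and colour affects melting temperature much less than intensity. Order SYPRO Orange, plates, optical seals and fresh glutathione, which should fit your budget. First check that the machine can excite near 470 to 490 nm and read near 570 to 610 nm.

1. Confirm each protein melts cleanly, using 20 µL of 5 µM protein and 5× dye in 50 mM HEPES, 150 mM NaCl, pH 7.5. Ramp from 25 to 95 °C at 1 °C per minute.
2. Screen in triplicate at 100 µM compound and 2% DMSO, with and without 1 mM glutathione, which can change binding. Include DMSO and protein-free controls. This takes about 1 mg per isoform.
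3. Retest shifts above 1 to 2 °C from 3 to 300 µM, solubility permitting. Dilute flavonoids fresh, since some oxidise quickly.
4. Take pairs with reproducible, dose-dependent stabilisation into crystal trials, treating the shifts as a rough ranking within each isoform.

Add 4-methylumbelliferyl acetate for the class A pair. These enzymes can cleave it slowly without glutathione, which suppresses some isoforms, so inhibition of that reaction can give rough affinities. Try 2 µM enzyme and 200 µM ester at pH 8 for an hour at 355/460, with enzyme-free blanks and quenching checks.

If money remains, add ANS. Its displacement suits your 355/460 filters and offers rough affinities or a fallback for proteins that melt badly, though yellow compounds need absorbance correction. I'd skip tryptophan quenching, where flavonoid absorbance easily mimics binding.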